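How can a search miss a gene that is sitting in the genome? Screen Yersinia enterocolitica against a standard database, and the marker ail can go unreported in every carrier. The stored version is probably too distant to meet the match cutoff. Annotate those same genomes, and there it is.

Histologists meet something similar. Brain tissue left blank by a sensitive metal stain often yields metal when a neighbouring section is examined by mass spectrometry, probably because the stain responds to only some compounds. Both negatives are overturned by a method that accepts more versions of the target.

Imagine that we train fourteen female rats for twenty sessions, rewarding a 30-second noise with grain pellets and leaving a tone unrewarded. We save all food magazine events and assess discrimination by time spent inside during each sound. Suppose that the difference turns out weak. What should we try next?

We too have accepted just one version. Our reference is a rat that settles in to wait, and frequent visitors or early arrivers match it poorly. We could abandon a task that they have mastered. Turning time into a ratio won't recover them.

Go back to the same records, as the annotator does. Equal training produces unequal styles, and the most revealing measure varies by cohort and stage. Report entries, time and cue duration minus latency. Z-score each over a rat's trials, keeping both sounds together, and supplement them with a first principal component fitted to that rat alone and directed toward approach. If discrimination emerges late, consider fitting a later window, the same for all fourteen.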